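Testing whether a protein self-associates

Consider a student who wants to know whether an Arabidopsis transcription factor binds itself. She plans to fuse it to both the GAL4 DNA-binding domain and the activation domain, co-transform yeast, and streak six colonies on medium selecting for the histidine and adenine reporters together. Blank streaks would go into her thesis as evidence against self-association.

Six blank streaks are inconclusive. Some proteins that really bind activate these reporters in only 5–20% of colonies, and hers may do likewise. At 10%, all six fail about half the time.

She should patch about 100 colonies individually, with equal numbers of both empty-vector controls, and compare responder counts by Fisher's exact test. If a minority responds above background, the first approach to try is scoring the responding fraction of 50–100 colonies for each further construct, confirming positives by fresh transformation and pull-down. No negative should enter the thesis before that larger check.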